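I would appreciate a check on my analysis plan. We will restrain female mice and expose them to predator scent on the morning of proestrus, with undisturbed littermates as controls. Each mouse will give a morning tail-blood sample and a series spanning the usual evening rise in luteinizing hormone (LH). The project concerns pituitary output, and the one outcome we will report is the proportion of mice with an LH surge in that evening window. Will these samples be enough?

Yes, serial LH answers that question. Extra work becomes necessary when an experiment like yours is used to say that ovulation failed. Stressed mice with flat evening LH and empty ampullae usually have no oocytes, but on rare occasions they have some lower in the oviduct, for reasons unknown. A claim about ovulation therefore requires searching both oviducts throughout.

Your only outcome is whether LH surges during the evening window. No oocyte, wherever it lay, could change that answer, so you have no need to add a dissection.

Calculate the mean and standard deviation of the proestrous morning LH values. One workable surge threshold is that mean plus three standard deviations. Apply the same threshold to every evening series, confirm that the controls surge within your sampling window, and compare the proportions between groups. Describe mice that stay below it as having no surge detected during the evening, which keeps the wording to what you measured. Go ahead with the blood sampling as you have designed it.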